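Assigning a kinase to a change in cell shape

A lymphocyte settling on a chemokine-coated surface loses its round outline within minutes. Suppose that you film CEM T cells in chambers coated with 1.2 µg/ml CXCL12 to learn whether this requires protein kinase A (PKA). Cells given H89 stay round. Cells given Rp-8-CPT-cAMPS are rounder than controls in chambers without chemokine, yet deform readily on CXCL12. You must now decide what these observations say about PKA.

It is tempting to trust the more selective drug and attribute the H89 effect to other kinases. However, H89 competes with ATP, whereas Rp compounds compete with cAMP. Approximately, IC50 = Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the cAMP concentration for half-maximal activation. A stimulus that raises cAMP thus weakens the antagonist. An effect confined to resting cells is the warning sign, and the first step below matters most.

1. Weaken the stimulus. Keep the antagonist at 200 µM for 30 minutes and include coatings three- to fourfold lower, here 0.4 and 0.3 µg/ml. Select one that still clearly deforms vehicle-treated cells. Soluble chemokine needs a separate titration.

2. Score roundness, 4 × area/(π × major axis²), at about five minutes. Because PKA inhibition itself rounds cells, subtract each treatment's unstimulated value and ask whether the drug shrinks the change.

3. Record cAMP and PKA biosensors at ten-second intervals after adding soluble CXCL12. Despite Gi coupling, cAMP rises modestly and briefly in CEM cells within tens of seconds. Calcium is at least partly responsible, which you can test with BAPTA-AM (20 µM, 30 minutes). Forskolin is a poor substitute for chemokine, since large, sustained cAMP increases round T cells.

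4. At the full chemokine dose, compare cell-permeant Ht31 (20 µM, one hour) with its inactive control. This peptide detaches type II PKA from its anchoring proteins, so cAMP cannot outcompete it.

PKA is implicated when its activation comes before deformation, the antagonist inhibits at the weaker stimulus, and Ht31 also inhibits. Report both doses, and regard the matter as unresolved until these conditions are met.

This approach rests mainly on pharmacology in one cell line, and H89 may have additional effects. Check the competition explanation by looking for PKA activity that escapes the antagonist at the high dose. If cells deform while PKA is demonstrably suppressed, investigate H89's other targets.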